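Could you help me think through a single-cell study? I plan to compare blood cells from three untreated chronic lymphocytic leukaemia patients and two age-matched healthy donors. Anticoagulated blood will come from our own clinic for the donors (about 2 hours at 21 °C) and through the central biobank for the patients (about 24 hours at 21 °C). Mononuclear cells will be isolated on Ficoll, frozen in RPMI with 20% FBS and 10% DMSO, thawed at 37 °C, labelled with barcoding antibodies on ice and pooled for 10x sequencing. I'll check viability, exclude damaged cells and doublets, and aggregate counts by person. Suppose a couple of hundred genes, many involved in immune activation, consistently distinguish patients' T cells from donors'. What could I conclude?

If this list turned out to be wrong despite clean quality checks, I would look first at the time before Ficoll. Every patient sample waits 24 hours and every donor sample two. Blood cells at 21 °C remain alive and responsive while glucose falls, lactate accumulates and ageing granulocytes and platelets release their contents. T cells change their expression of stress, cold-response and immune genes, and freezing preserves that altered state.

Your controls cannot see this. The affected cells can be viable singlets with good RNA, pooling only equalises what happens after thawing, and aggregating by person retains any shift shared by all three patients. A common delay would actually make the result look more consistent.

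Could the effect be large enough? A day at room temperature can plausibly shift hundreds of genes, so it is on the scale of your entire finding. CLL does alter T cells, and some of your list would probably be real, but delay and diagnosis coincide perfectly, so no statistical adjustment can separate them. Removing familiar stress genes would not reliably do so either.

You could conclude only that the T cells differ through disease, handling or both, and I would expect a substantial handling contribution. Before sequencing, arrange to process patient blood within two hours, or hold donor blood for 24 hours under the biobank's conditions. Ideally, split draws from both groups between the two delays, since leukaemic blood may age differently. Differences that persist with prompt, matched processing would be your candidates for CLL-associated changes.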